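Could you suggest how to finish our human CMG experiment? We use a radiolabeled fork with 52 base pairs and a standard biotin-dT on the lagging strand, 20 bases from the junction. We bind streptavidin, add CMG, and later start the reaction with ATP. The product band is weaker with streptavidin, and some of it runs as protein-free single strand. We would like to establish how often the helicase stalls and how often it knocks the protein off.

What catches my eye is that streptavidin is already close to the junction when CMG arrives. Your band reports loading as well as travel, and this arrangement can cut it roughly in half without any stalling. Crowding during loading is the likely reason, though that is an inference. The bare product is ambiguous too, because streptavidin dissociates spontaneously from standard biotin-dT in a duplex while remaining stable on single strands.

1. Switch to traptavidin, which releases biotin about ten times more slowly, or use a PEG4 spacer. Challenge the bound duplex with free biotin, without CMG, at your assay's temperature and duration. Change the attachment if much is lost.
2. Use a pilot gel shift to find saturating binding conditions, starting with 5–10 minutes.
3. Make the crucial change by loading onto bare DNA. Incubate 5 nM fork, labeled on the biotinylated strand, with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
4. Add excess traptavidin under your pilot conditions.
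5. Add 2.5 mM ATP with excess free biotin, and incubate for 10 minutes at 30°C.
6. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Run a native gel without heating.

Include roadblock-first and roadblock-free reactions alongside. Inhibition confined to the roadblock-first lane points to loading. The shifted fraction should match with and without free biotin, showing that binding preceded unwinding. True bypass releases the labeled strand with its protein attached, and a leading-strand roadblock should inhibit strongly.

An endpoint can conceal a pause, so follow up with a single-turnover time course, adding single-stranded competitor with the ATP. If you see a delay, compare duplex melting with and without the protein before calling it steric, since a stabilized duplex can also slow CMG.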